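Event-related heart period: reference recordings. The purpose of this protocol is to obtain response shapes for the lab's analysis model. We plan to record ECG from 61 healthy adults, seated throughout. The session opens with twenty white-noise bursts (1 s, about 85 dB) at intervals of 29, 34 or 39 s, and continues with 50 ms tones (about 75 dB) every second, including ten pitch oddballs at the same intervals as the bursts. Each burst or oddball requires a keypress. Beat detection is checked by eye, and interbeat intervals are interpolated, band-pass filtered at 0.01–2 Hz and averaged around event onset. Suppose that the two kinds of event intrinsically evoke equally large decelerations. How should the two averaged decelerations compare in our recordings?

The two averages should show decelerations of about the same size. Both events require a keypress, occur at the same intervals and pass through the same processing. Having ten oddballs against twenty bursts makes the oddball average noisier, by a factor of roughly 1.4, without changing its expected amplitude.

The fixed order deserves a thought, because arousal from the noise bursts, or gradual settling into the session, could leave heart period at a different level during the oddball task. To bias the comparison, however, that change would have to survive filtering and line up with event onset, or be large enough to alter the heart's responsiveness. The 0.01 Hz lower cutoff removes the mean level and strongly attenuates drift over several minutes, while passing responses that last seconds. Remaining slow variation is not locked to the jittered onsets and largely averages out. The cardiac response to a brief 85 dB burst subsides within tens of seconds, and such mild stimulation is unlikely to move healthy, seated adults into a state where their responses are appreciably compressed or enlarged. The background tones arrive every second, so they contribute an essentially steady input that the filter also largely removes.

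We therefore expect the two averaged decelerations to match within sampling error, with a somewhat wider confidence band for the oddballs. Both can serve as reference shapes for the model.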